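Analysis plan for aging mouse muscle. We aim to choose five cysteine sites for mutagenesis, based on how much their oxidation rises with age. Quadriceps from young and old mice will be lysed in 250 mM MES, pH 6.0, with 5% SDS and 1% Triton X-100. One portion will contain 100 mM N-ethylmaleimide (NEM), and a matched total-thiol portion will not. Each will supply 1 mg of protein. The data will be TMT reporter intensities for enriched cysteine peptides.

A hasty reading of peptide yields near 50% would blame poor capture from acidic buffer and prompt a needless change of protocol. Yield also includes washing, digestion and elution losses. Mouse protein binds carboxylate magnetic beads efficiently from this buffer when ethanol is added (SP3), with or without NEM, so both portions will be loaded at pH 6.0.

After DNA shearing and 30 minutes at 55 °C, we will combine 1 mg of protein in 500 µl with 5 mg of drained beads and 500 µl of absolute ethanol. We will mix, separate magnetically and wash five times with 80% ethanol. Digestion will use 10 µg each of trypsin and Lys-C in 50 mM HEPES, pH 7.7. We will pool the digest with a second elution and budget on about 500 µg of peptides for reduction, enrichment and mildly alkaline TMT labeling.

For each animal and site, the oxidized fraction will be the blocked signal divided by the total-thiol signal at equal input. The five sites with the largest consistent rise in old animals will go forward to mutagenesis.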